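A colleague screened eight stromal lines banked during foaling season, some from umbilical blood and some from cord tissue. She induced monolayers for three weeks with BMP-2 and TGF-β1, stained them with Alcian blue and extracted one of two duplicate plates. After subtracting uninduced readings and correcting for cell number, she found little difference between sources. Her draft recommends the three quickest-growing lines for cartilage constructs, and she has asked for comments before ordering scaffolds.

The recommendation is premature, because similar extracts can come from a line that deposits matrix and one whose cells merely stain inside. The second may build very little cartilage. Neither correction removes cellular staining brought on by induction, and quick growth says nothing about matrix.

She should keep the remaining plate unextracted, check that it was stained at pH 1, and photograph coded wells at 10× and 20× in brightfield and phase contrast. Each field should be recorded as unstained, intracellular, extracellular or mixed, with clumps unresolved unless their borders show matrix. Only blue lying between and beyond cells counts.

Lines qualify when that staining reproducibly exceeds their controls. She can then order them by the proportion of matrix-positive fields, induced minus uninduced, preferring cord blood where replicates cannot separate them.

This score has not been validated, particularly within one source. She should verify her choices after 28 days in scaffolds with safranin O and type II collagen, check type I collagen and mineralisation, and include a rejected line if there is room.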